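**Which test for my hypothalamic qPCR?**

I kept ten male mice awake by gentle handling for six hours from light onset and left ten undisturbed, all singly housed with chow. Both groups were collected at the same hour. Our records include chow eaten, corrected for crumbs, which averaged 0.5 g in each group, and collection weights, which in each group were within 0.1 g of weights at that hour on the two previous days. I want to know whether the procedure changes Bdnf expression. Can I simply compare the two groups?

**Best answer:** Yes. Check that your reference genes are stable, calculate ΔCt for each mouse, and compare the groups with Welch's t-test. Report the fold change and its confidence interval.

This design runs into trouble when keeping mice awake also shifts their energy balance. They can lose about 5% of their weight with chow available, or they can eat much more than controls, and the hypothalamus responds to both. Weight loss would call for a fasted group allowed to sleep, while extra eating would call for matching intake or removing food from both groups.

Your records show that neither happened. The groups ate the same amount after spillage correction, and both held their usual weight for that hour. An added feeding control would have no difference to match, so go ahead with the groups you have.

As usual, describe the result as an effect of sleep deprivation by gentle handling, since handling stress is part of the treatment. Feeding and weight responses are inconsistent across laboratories, so keep checking both in future cohorts.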